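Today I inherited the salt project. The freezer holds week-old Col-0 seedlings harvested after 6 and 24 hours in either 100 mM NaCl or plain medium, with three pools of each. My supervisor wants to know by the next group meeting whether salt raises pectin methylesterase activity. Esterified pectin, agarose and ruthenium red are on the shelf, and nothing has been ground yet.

What would one common plate tell me? It would show only how much activity I can extract. Salt probably makes the existing enzyme work faster, and that boost would vanish once I replaced its surroundings.

So I need two gels, one supplemented with 100 mM NaCl and one with water. I'll grind in 500 mM KCl to keep NaCl out, then compare each extract against itself across both gels at identical loading. I'll also reserve tissue for 2F4 dot blots, because I can only infer activation in the seedlings if their pectin has become less methylesterified.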